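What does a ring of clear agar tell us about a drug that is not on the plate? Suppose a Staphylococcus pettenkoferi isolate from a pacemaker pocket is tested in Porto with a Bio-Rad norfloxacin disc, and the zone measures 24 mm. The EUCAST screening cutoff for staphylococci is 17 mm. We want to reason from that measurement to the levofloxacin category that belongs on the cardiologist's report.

A quick "susceptible at increased exposure" could mislabel a resistant isolate, because levofloxacin-resistant S. pettenkoferi can pass this screen with zones in the low to mid 20s.

A zone ends where the diffusing drug no longer stops growth. Its diameter therefore reflects species, growth rate and inoculum as well as resistance. Write it as:

observed zone = usual species zone − shrinkage.

The screen fails an isolate only when shrinkage exceeds the usual zone minus 17 mm. This species typically gives about 36 mm, leaving roughly 19 mm of room, and our isolate has used only 12 mm.

That spare room is one possible reason for the misses. Another is that certain resistance mutations barely alter the norfloxacin response, leaving little shrinkage to see. A stricter cutoff is not a validated fix, whereas measuring levofloxacin inhibition directly works in either case.

So determine the levofloxacin minimum inhibitory concentration by broth microdilution, as for every isolate of this species. Tell the cardiologist "resistant" above 1 mg/L, and "susceptible at increased exposure" above 0.001 up to 1 mg/L.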